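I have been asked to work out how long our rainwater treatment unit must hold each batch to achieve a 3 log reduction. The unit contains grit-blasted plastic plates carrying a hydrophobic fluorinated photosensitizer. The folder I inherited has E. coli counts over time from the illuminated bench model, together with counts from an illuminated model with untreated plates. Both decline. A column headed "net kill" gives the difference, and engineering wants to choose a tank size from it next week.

The holding time depends on the rate, so I need to know whether "net kill" deducts a real background. Untreated rough plastic can collect bacteria, while a fluorinated coating may collect almost none. In that case the column understates killing, and we would oversize the tank. Wrongly deducting a loss of one half costs 0.3 log.

I will request matched triplicates of coated and untreated plates, both lit and dark. With L = log10(initial count / final count), and assuming independent losses, the photosensitized reduction is [L(coated, lit) − L(coated, dark)] − [L(untreated, lit) − L(untreated, dark)]. If the coated dark loss is negligible and the untreated runs agree, I keep the full reduction.

Provided the decline is log-linear, I divide that reduction by exposure time to get k, and the holding time is 3/k. I will verify it at the intended plate spacing, since transport to the surface can limit killing.

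Reduced adhesion has little evidence behind it, and fouling could change it. I will therefore repeat the dark run with plates aged in rainwater.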